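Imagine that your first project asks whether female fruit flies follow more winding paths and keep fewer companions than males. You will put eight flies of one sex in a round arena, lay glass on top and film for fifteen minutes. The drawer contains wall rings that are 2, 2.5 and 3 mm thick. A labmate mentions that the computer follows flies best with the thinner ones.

Take the 3 mm ring. Your flies would walk under the lowest lid, but their paths would wind more and they would meet fewer partners. Those are the very things you came to measure! Worse, expect the locomotor disturbance to be nearly half as large again in females, probably because they are bigger. Identical equipment can thus produce an unfair comparison.

Some of you will want to compromise at 2.5 mm. Ask what you gain for that unknown risk. If the computer exchanges flies two and five, both still contribute to the group's average. So keep one sex, genotype and treatment in each arena, and make each video one data point. Correct a handful manually to confirm that your measures tolerate swaps.

Next, find where the band of high occupancy along the wall ends, and report each side separately. An arena-wide mean can look unchanged while central behaviour shifts. Keep numbers equal and visible lighting even.

Evidence on height remains thin, and 3 mm may still confine. With unusually large flies, try two heights first.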